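Anyone capturing transfer RNA on beads would assume that a few extra beads can do no harm. Yet when the RNA is then digested on them in a small volume, the surplus can sharply reduce the signal, possibly by hampering digestion or retaining product. More generally, once a collecting step is adequate, enlarging it may bring only costs.

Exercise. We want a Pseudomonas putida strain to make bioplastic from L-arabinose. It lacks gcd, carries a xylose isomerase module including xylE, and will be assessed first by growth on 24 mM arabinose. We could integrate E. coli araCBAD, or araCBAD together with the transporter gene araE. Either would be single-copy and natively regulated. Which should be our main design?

Solution. The second option enlarges a collecting step that may already be adequate, and so risks a net loss. AraE corresponds to the additional beads, and growth to the signal. If it is harmful, we could discard a workable pathway as too slow. Unlike bead capacity, however, existing uptake cannot be read from a label, so it must be tested.

In similarly equipped P. taiwanensis, araE can bring long, unpredictable lags despite native regulation, probably from overproduction, while araCBAD alone gives good growth. That finding varies between laboratories and is only a lead for P. putida.

Choose araCBAD, keeping its divergent promoter region, and build the araE version as a comparator. Track independent clones on arabinose for up to a week, noting lag and rate separately, since glucose controls can look healthy either way. If takeoff is late and uneven, sequence the late growers for a disabled component first. Add transport, weakly and in steps, only if the minimal cassette fails.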